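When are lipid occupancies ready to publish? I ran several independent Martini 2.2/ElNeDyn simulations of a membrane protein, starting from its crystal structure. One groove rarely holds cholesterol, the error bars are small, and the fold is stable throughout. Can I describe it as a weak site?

You can once you have shown that its side chains stayed where they belong. A large residue can leave the protein interior and project into the groove, because the elastic network acts on backbone beads alone. Neither a stable fold nor small error bars would reveal that.

Pick a distance between each bulky lining residue's end bead and the core backbone, and compare it frame by frame with the mapped crystal structure. Label frames native or flipped. Your overall occupancy is p = f·p_native + (1 − f)·p_flipped, with f the native fraction, so when f is small you have mostly measured the altered groove.

Next, ask whether experimental structures and atomistic simulations agree that the residue faces inward. If so, and the two occupancies differ or there are too few native frames to judge, repeat the simulations from the proper orientation. Hold that residue with an internal distance or dihedral restraint for the entire run, and publish both results.

Leave it alone if it also moves atomistically. If nothing flipped, your weak site may well be real.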